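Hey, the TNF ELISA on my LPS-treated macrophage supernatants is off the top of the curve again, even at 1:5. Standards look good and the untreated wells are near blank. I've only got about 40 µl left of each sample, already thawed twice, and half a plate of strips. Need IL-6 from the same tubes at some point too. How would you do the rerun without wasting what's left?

Make one intermediate dilution from 5 µl of each sample, and find the range on a couple of strips before committing the rest. My guess is you'll land around 1:50 to 1:100, since LPS often gives tens of ng/ml.

- Thaw once on ice, spin briefly and put 5 µl into 95 µl of assay diluent for a 1:20 stock. Split the remaining neat sample into two aliquots and refreeze.
- Test your likely highest and lowest samples at 1:50, 1:200 and 1:800, with a top standard and blank. Keep the stocks at 4°C and do the full run within a day.
- Run the LPS samples in duplicate at whichever dilution lands mid-curve, with a fresh standard curve. Your 48 wells allow 8 for the pilot, 16 for standards and blanks, and 12 samples. Keep the untreated results you already have.

If that isn't enough wells, skip the pilot and run single wells at 1:50 and 1:250, or use single wells at the piloted dilution for a larger set.

Ideally, run IL-6 on the same thaw, making another 5 µl stock and trying 1:20 and 1:200, as it's usually high too. Otherwise use a saved aliquot, keeping the thaw count the same across samples you'll compare.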